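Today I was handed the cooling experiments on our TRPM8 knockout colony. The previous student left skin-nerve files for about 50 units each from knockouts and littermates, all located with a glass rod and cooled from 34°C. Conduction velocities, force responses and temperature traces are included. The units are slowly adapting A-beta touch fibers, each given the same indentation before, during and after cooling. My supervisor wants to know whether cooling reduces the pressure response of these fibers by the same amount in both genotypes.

I should use the rod-found sample and make the ordinary paired comparison. A knockout with about 50 mechanically located units would worry me if we were asking how much cold sensitivity the skin retains. An unseen class could then be as frequent as 3/50, or 6%, and fire strongly enough to change the answer. I would add a non-contact ice search from a warm baseline in each genotype.

Here, though, the question is about pressure responses in slowly adapting A-beta fibers. They are a common type, and probing is the natural way to find them. Discovering a rare cold-driven fiber elsewhere in the nerve would not alter what cooling does to these units. I will proceed as follows.

1. I will have the files coded so that I cannot see genotype, then verify each unit's class from its conduction velocity and sustained discharge.
2. I will check that the spike can be followed throughout each recording, allowing for the change in waveform with temperature, and log any exclusions.
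3. I will confirm from the traces that starting temperature, cold temperature and indentation were comparable across recordings.
4. I will count spikes in the same indentation window before cooling, during cooling and after rewarming, subtracting any background firing.
5. For each unit, I will calculate the fractional reduction as one minus the cold count divided by the initial warm count. Units that show no reduction stay in the analysis.
6. I will use the rewarmed response to check for rundown.
7. I will compare reductions between genotypes with mouse as a random effect, plot every unit, and report the difference with its confidence interval.

I will call the effects similar only if that interval excludes a difference we would care about. The write-up will be about slowly adapting touch fibers, and the existing search is adequate for that.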